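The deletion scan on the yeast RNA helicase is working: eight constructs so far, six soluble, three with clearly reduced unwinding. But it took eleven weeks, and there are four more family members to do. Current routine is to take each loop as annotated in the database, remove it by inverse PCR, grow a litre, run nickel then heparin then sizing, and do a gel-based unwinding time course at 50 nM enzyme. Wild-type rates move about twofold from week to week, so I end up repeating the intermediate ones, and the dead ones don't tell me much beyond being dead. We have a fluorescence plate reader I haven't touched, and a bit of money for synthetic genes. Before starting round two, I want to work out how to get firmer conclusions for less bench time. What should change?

Change the assay first, because twofold drift is what forces the repeats. Move unwinding to the plate reader, using a duplex with a fluorophore opposite a quencher, the overhang your helicase needs, and excess unlabelled trap strand. Start around 10 to 20 nM substrate in low-binding black plates, at fixed temperature, and initiate with 2 mM ATP and magnesium. Validate it once against the gel using wild type and one impaired mutant.

Run triplicates at three or four enzyme concentrations, say 10 to 300 nM (wider for apparently dead mutants), since 50 nM alone confounds weak binding with slow unwinding. Put wild type and a control without ATP on every plate, and report rates relative to that wild type. Use single-use frozen aliquots of enzyme, substrate and ATP. Reference aliquots, plus a fresh wild type purified with each batch, will separate assay drift from prep variation.

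Next, choose boundaries from AlphaFold models, a family alignment and an RNA-bound homolog structure instead of database annotations. Annotated loops can include hinge residues that contact the substrate, and losing one can make the whole loop look essential. Delete within the variable interior, sparing conserved motifs and RNA contacts at the edges, especially arginine and lysine, and bridge distant ends with a short glycine and serine linker. If any of your three impaired deletions removed such a residue, restore it alone, and separately change it to alanine in the intact protein. An active add-back with an impaired point mutant implicates the hinge. Then spend the gene money on the four parents and the equivalents of the deletions that hold up, plus one harmless deletion as a comparison. Add a Walker B mutant to reveal contaminating activity.

Grow 50 mL cultures in parallel and purify on nickel spin columns with a 1 M salt wash, then desalt. Check A260/A280 for bound RNA, and confirm that wild type made this way matches your three-column material. If nucleases or ATPases carry through, add a batch heparin step. Save litre preps for the key results, confirmed with two independent preparations.

Give every impaired mutant three quick tests: thermal shift for folding, RNA binding by anisotropy if your reader has polarisers (otherwise gel shift), and NADH-coupled ATPase with and without RNA. These separate misfolding, lost binding, lost hydrolysis and uncoupling, though normal binding does not rule out a lost RNA contact. Pilot all this on your six soluble constructs, which should also make the dead ones informative before you order anything.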